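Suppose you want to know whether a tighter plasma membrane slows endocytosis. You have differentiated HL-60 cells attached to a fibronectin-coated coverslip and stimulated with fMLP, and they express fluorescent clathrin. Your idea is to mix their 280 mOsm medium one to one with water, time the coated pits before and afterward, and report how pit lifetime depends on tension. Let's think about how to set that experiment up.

Measure tether force before and after at least two dilutions, and only then time your pits. Why? In these attached, stimulated cells, going to 140 mOsm preserves polarity and produces no detectable force increase. Going to 70 raises force and abolishes polarity. Unchanged pit lifetimes at 140 could therefore tell you nothing about tension. The outcome varies from one laboratory to another, so try both one and three volumes of water yourself, keeping fMLP steady and including an isotonic addition. Call a condition "high tension" only when you have seen the force go up.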